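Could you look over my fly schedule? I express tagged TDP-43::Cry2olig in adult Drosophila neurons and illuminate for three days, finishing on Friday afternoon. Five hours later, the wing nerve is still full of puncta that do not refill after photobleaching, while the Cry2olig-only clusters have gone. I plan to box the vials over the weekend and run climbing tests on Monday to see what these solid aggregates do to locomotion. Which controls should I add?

Change the timing first, because Monday's flies may have few puncta left. Outlasting control clusters and failing to refill do not establish permanence. In C. elegans, inclusions of this fusion can look immobile six hours into darkness and still disappear at about twelve, with fluorescence later concentrated in nuclei again. Findings differ between labs, so check your own flies.

1. For now, finish illumination on Monday and start climbing tests straight away. Finish within six hours, and image siblings to verify that puncta remain.
2. Examine fresh flies after 0, 1, 6, 12, 16 and 24 dark hours, continuing longer if puncta survive. Use each fly once, as blue excitation can reactivate the tag, and include the tag-only line.
3. Count puncta along a fixed stretch of nerve and subtract the mean for unlit flies of equal age. Divide by the corresponding difference at lights-off, and book future tests while this fraction stays close to one. Confirm any loss by finding nuclear signal in intact neurons.
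4. Include unlit fusion flies and lit tag-only flies in the climbing tests, since either may move poorly.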